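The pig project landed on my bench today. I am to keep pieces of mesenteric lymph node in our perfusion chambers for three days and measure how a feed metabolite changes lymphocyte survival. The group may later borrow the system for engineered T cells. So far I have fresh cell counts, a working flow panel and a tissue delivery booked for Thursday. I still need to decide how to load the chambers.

I need the lymphocytes to stay put. Standard collagen sponges let them escape and survive less well, which would muddy any metabolite effect. I'll therefore set four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C and perfuse without sponges. The gel can stay for the later work too: despite its fine pores, a few circulating CAR T cells reach embedded human tissue and reduce B cells within two days. Pig tissue is an extrapolation from thin evidence, so I'll first compare retention and viability in both mounts.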